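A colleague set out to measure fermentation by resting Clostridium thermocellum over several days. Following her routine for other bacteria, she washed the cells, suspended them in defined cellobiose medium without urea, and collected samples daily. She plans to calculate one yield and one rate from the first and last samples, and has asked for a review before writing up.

This design will probably understate the cells' capacity. Without nitrogen, expect fermentation to falter after a day and leave about half the cellobiose, perhaps because ammonium activates glycolytic enzymes. She should repeat the run with urea restored, no sodium sulfate, and cysteine lowered from 0.1 to 0.01 g/L. Sulfur then runs out after roughly one doubling, and only subsequent samples count. Her calculations should use cellobiose actually fermented, which is moles lost less half the moles of glucose released. She should also give rates interval by interval, since they drop, particularly at 55 °C.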